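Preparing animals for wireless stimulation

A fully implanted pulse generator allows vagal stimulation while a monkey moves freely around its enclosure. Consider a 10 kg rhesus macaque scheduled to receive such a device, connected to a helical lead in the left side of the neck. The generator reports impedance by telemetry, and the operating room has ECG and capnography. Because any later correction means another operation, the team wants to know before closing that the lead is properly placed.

Correct placement depends above all on excluding the sympathetic trunk. Human practice assumes that it lies behind the carotid sheath, but in rhesus macaques it usually accompanies the vagus and is fused with it in perhaps a quarter of animals. Preserving the epineurium can then put both nerves in the cuff and turn cardiac slowing into acceleration.

1. Open the sheath and bluntly mobilize about 3 cm of vagus with vessel loops.
2. Trace the trunk under magnification throughout the exposure, since it may join partway. Suspect fusion if you cannot see it.
3. Dissect a distinct trunk away. For a fused one, gently open the common adventitia or epineurium and part the nerves without injuring fascicles.
4. Place both contacts, then the anchor, keeping the trunk outside every coil. A 2 mm inner diameter suits this animal.
5. Check impedance, expecting roughly 2.4 ± 1 kΩ if measured at 1 kHz. This cannot identify the enclosed nerves.
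6. Under propofol, with spontaneous breathing, deliver biphasic pulses at 30 Hz and 100 µs per phase for 30 seconds, resting at least 30 seconds before and after. Slowing takes about 15 seconds to begin, so brief device checks can miss it.
7. Step upward from 0.2 mA, repeating trains and calculating 100 × (rate − baseline) / baseline. Seek a reproducible respiratory fall exceeding 20%. Expect roughly a halving near 1 mA.
8. Never add current to obtain bradycardia, since heart rate drops only a few percent. If it rises, look for enclosed sympathetic tissue, reseat and retest.

From about two weeks, recheck awake using 10-second trains and nasal capnography, stopping at any discomfort. Reduced expired carbon dioxide, around 0.5–1 mA, is more dependable than rate.

Evidence is limited, especially for the cardiac reversal, so verify each implant. The right vagus, other anesthetics and other species may behave differently. Sympathetic fibers can also run inside the vagus, so passing these checks never proves purely vagal stimulation.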